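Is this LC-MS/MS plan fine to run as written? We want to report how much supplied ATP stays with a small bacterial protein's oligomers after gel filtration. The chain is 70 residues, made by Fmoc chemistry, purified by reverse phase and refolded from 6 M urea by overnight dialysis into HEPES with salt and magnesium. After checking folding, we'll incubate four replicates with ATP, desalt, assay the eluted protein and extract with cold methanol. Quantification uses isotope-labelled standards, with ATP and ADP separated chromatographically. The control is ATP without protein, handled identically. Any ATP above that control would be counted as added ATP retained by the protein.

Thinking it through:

The expected interpretation is that ATP above the protein-free control came from the incubation and travelled through the column with the protein. For that to be wrong, the most plausible explanation would be nucleotide already present in the preparation, which this control could not reveal. Proteins purified from cells can carry bound ATP through several steps. This chain, however, is chemically synthesised, purified by reverse phase and refolded in defined buffer, so it has never encountered a source of cellular nucleotide. The same history makes contaminating ATPases or kinases very unlikely.

Free ATP could trail into the protein fraction, but the identically handled control measures that leakage. HEPES and salt could suppress ionisation, which the labelled standards correct for, along with extraction losses when added with the methanol as usual. ATP can fragment to ADP in the ion source, but chromatographic separation distinguishes that signal from real ADP, so any retained hydrolysis product will be seen separately.

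Urea could carbamylate the protein, although ordinary brief exposure followed by dialysis should cause little modification, and the folding check addresses gross refolding failure. Some bound ATP may dissociate during desalting. That would matter for an equilibrium occupancy or affinity, but the stated quantity is what remains after gel filtration. Assaying the eluted protein accounts for column losses, and four replicates give a reasonable estimate of scatter.

None of these alternatives fits the facts better than the straightforward interpretation, so the plan can be run as written with good confidence. Report the control-subtracted result as moles of supplied ATP retained per mole of eluted protein chain under the stated desalting conditions.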